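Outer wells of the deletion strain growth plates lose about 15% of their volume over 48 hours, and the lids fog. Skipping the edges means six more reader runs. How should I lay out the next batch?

I'd keep using the whole plate, provided one test run shows you can control the evaporation. A 15% loss concentrates the medium enough to bias growth, and fog distorts the OD readings, so layout alone won't fix this.

- Assuming 96-well plates, use 150 to 200 µl per well and an optically clear, gas-permeable seal. Plates with a fillable moat are a good alternative if you prefer lids.
- Prewarm the plate and medium, and set the top heater 1 to 2 °C above the bottom if the reader allows it. Otherwise, coat lids with 0.05% Triton X-100 in 20% ethanol and dry them in the hood.
- Put each strain's three or more replicates on different plates, randomizing positions with at least one in the interior.
- Include about eight parent wells and four blanks per plate, split between edge and interior, and compare each mutant with parents in the same zone.

For the test, grow the parent across a whole plate for 48 hours. If edge wells lose less than about 5% and their growth rates fall within the interior scatter, go ahead. Check whether 24 hours captures what you need, allowing for slow mutants, since shorter runs also lose less.

If the edges still differ, screen in all wells with the zone correction, then confirm hits in the inner 60 with water around them. That should cost only one or two extra runs.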